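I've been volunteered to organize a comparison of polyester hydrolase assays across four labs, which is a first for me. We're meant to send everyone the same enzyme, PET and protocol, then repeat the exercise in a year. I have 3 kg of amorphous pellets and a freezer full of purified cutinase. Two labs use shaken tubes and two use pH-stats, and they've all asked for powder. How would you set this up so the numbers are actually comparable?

I'd make one batch of powder for both years and have every lab send samples for central HPLC. A pH-stat counts acid released, whereas UV or HPLC measures soluble products, so their raw numbers won't match.

- Cryomill about 1 kg, or contract it out, pre-freezing the pellets in liquid nitrogen. Sieve to 150 to 300 µm, mix and split with a riffler. Check DSC and particle size on three packs. Compare both crystallinity and the height of the first-heat glass transition step with unground pellets, since milling can make amorphous PET more rigid and less digestible, shrinking that step without raising crystallinity.
- Store it sealed with desiccant at −20 °C, because amorphous PET ages at room temperature and becomes less digestible. Warm packs before opening.
- Pool the enzyme, freeze single-use aliquots at −80 °C and ship on dry ice. Include a pNP-butyrate check for arrival and next year.
- Fix the loadings, for example 10 g/L PET and 1 mg enzyme per gram, at pH 8 and 60 °C if your cutinase is stable there. Specify vessels, mixing and measured liquid temperature.
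- Supply the buffers. Tubes need about 200 mM phosphate and a final pH check, while pH-stats need little buffer and standardized base.
- Request triplicates and blanks on two days, sampled at 1, 2, 4, 8 and 24 hours and quenched in methanol.

Compare initial rates and conversion from summed TPA, MHET and BHET. Have the pH-stat labs run the tube protocol too, which separates method differences from lab differences, and pilot everything with one lab before shipping.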